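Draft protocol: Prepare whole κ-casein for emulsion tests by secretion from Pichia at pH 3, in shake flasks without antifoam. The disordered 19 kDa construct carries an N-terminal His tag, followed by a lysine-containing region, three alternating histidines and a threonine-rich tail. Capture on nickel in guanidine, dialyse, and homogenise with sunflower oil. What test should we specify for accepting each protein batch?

Comments: Antifoam carryover is the usual worry in emulsion work, but these flasks contain none. More relevant is that a routine gel would judge the batch by distance travelled, which different structures can share. One strand of guanine-rich DNA, for instance, can fold so that it runs as slowly as a multistranded assembly.

Here, proteolysis removes length while O-linked mannose more than restores apparent size, so a fragment's emulsifying behaviour could be credited to whole casein. A band far above 19 kDa may be truncated. Nor does capture in guanidine guarantee a tag, because tagless pieces copurify, probably through native histidines.

1. Blot for both His and casein, and check a stained gel for small fragments.
2. Edman sequence every major band, allowing for mixed starts.
3. Examine the other end with a C-terminally tagged construct.
4. Accept material as whole only when both ends are supported.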